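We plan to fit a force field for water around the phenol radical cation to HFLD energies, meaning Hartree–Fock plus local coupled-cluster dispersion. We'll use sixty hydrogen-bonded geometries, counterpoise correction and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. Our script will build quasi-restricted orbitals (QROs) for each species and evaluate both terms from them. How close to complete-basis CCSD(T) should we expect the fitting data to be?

Basis set superposition is the usual worry with such data, but your counterpoise correction and extrapolation deal with that.

I would look instead at the way one set of orbitals serves two jobs. When one stage of a calculation demands a constrained description, the constraint tends to spread to stages that could do without it. Whatever it excludes is then missing from those too, and a larger basis won't put it back.

Your dispersion stage needs a restricted determinant, and your script passes that restriction on to the Hartree–Fock interaction energy, where the choice matters much more. For aromatic radical cations with water, expect errors approaching 1 kcal/mol this way. The omission of spin polarization may be responsible, but that isn't established, and neither is a general direction of error. Your force field would absorb the discrepancy and could still appear to fit beautifully.

You should get within a few tenths by taking the Hartree–Fock term from unrestricted (UHF) calculations. UHF does badly for these complexes in MP2, but that failure doesn't carry over to HFLD. Have the script form the counterpoise-corrected interaction energy from the UHF energies, and use QROs only for the dispersion that you add to it. Check one representative geometry against CCSD(T), and print ⟨S²⟩ for every complex and cation fragment. Only where contamination is strong, with a deviation of about 0.2 as a warning, should you also compute QRO and restricted open-shell totals and test which serves better.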